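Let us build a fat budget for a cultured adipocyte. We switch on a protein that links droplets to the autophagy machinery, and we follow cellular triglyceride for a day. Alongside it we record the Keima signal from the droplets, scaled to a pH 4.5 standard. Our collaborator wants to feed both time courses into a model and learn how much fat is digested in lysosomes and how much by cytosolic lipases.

That model could credit the wrong enzymes. Fat-laden lysosomes may lose acidity, so Keima misses arrivals after induction, however good your acid standard looks. They may also spill fat outside, which your model would call digestion. So, at each time, count droplets wrapped in LAMP1 and determine how many Keima detects. Use the wrapped count if detection drops, remembering that arrival does not prove digestion. Then measure surface LAMP1 and released triglyceride, and give export its own term. The evidence is mainly from engineered cell lines, so test both effects in your adipocytes.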